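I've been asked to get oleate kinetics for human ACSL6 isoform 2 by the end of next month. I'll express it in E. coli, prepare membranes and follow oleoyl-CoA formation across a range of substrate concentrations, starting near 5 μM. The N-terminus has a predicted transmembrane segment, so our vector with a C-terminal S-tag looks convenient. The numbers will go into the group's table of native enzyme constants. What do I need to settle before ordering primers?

I'll put hexahistidine on the N-terminus and a stop codon directly after the last native residue. In E. coli membranes, the C-terminal S-tag version is roughly tenfold less active than that construct at 5 μM oleate, so my convenient vector could cost most of the activity. Whether the position or that particular tag is responsible remains unsettled. Results differ between labs, and the N-tagged enzyme isn't guaranteed to behave natively, so I'll also express an untagged version separately and compare rates per enzyme. If they disagree, the untagged values go in the table.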